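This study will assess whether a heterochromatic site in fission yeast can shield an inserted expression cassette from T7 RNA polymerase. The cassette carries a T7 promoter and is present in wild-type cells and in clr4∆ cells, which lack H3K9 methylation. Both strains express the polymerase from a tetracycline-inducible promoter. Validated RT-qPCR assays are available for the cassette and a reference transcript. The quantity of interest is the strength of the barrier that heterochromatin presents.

**Exposure.** The primary estimate will come from newly induced cultures. In budding yeast, silent chromatin becomes leaky during extended contact with this polymerase, so permanent induction can understate protection by well over tenfold. Whether fission yeast behaves alike is uncertain. Cells will therefore be propagated without inducer, then sampled immediately before its addition and 0.5, 1, 2, 4 and 8 hours afterward.

**Endpoint.** Protection will equal (cassette/reference in clr4∆) ÷ (cassette/reference in wild type), measured in random-primed total RNA from three independent cultures each. A pilot will fix the primary time as the earliest with strong mutant signal and wild-type signal close to baseline. Every estimate will carry its induction time.

**Validity checks.** Immunoblots will test for polymerase made before induction and for unequal accumulation afterward. Strains without polymerase will define background. Wild-type values below the detection limit will yield lower bounds on protection.

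**Secondary analysis.** Cultures maintained in inducer will be analyzed separately to test for long-term escape. Neither analysis will establish whether inhibition occurs at promoter binding or at a later step.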